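A hasty reader, seeing flies left immobile by both RNA interference and somatic CRISPR, would call the targeted gene essential. Yet flies born without it can be normal. Many faults immobilise a fly, so two artifacts may simply look alike. Distinct treatments lose their independence when judged by one undiscriminating outcome.

**Exercise**

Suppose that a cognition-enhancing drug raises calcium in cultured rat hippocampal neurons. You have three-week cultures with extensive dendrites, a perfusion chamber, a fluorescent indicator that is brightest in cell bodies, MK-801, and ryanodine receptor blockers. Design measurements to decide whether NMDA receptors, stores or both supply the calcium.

**Solution**

The blockers correspond to the two genetic tools, and the tempting cell-body signal to immobility. Here, though, both treatments could work properly while the readout omits a source, so the cure is wider measurement. In cerebellar granule cells, a store-dependent, MK-801-resistant somatic rise can conceal substantial NMDA receptor influx, probably in neurites. Suspect, without assuming, a similar false "stores only" verdict in hippocampal cultures.

Analyse dendrites, somata and the whole field separately, since bright somata dominate averages. Apply several drug concentrations with each blockade, both and neither. Verify negative MK-801 results by ten-minute ⁴⁵Ca uptake, corrected for blocker alone. Hidden receptor influx should appear as extra uptake that MK-801 removes.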